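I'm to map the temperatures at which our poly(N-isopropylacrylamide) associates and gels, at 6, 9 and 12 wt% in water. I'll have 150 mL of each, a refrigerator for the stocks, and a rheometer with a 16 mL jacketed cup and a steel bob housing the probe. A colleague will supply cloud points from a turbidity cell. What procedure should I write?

Any temperature scan asks me to trust that a probe speaks for the material around it. During heating, that holds only if the two respond equally quickly. Otherwise they separate, and hurrying widens the separation.

My instinct says that a big sample lags and so the transitions will read high. But this probe sits in steel that is warmed by the sample, so it may be the last thing to heat up. Then my boundaries would be drawn too low, exaggerating their distance from the cloud points. Downward shifts can occur in these fixtures, though the probe explanation is unproven and labs disagree about the effect. I can't borrow a correction from my colleague, either, since cloud points can rise with heating rate while the rheometer onset falls.

I'll therefore test my own setup first, with ramps at 0.2, 0.5, 1 and 2 °C/min at 5 rad/s, using fresh cold solution each time. A thermocouple in the liquid should reveal any offset. Only rates on the slow plateau, where the onset no longer moves, will go into the map, and I'll confirm that plateau at each concentration.

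The G′ upturn gets its own line, labelled pre-gel onset, because it can come about 1–3 °C before gelation and also precede clouding. For the gel line, I'll run isothermal sweeps over 1–30 rad/s at closely spaced temperatures above the upturn, and find where tan δ is flat.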